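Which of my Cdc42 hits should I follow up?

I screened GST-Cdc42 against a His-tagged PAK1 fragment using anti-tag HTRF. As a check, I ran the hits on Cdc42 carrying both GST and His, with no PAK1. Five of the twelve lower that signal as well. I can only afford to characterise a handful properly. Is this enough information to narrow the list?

Most people would cross off those five, but that could discard real binders, because your check still contains Cdc42. Keep them until you have titrated them against His-GST alone, matching the dual-tagged protein's concentration, antibodies and buffer. Reject any that inhibit His-GST at roughly their screening potency. Where it stays flat, measure binding to GST-free Cdc42 by thermophoresis or SPR, comparing with hits flat in both controls. You need that measurement, because support for this pattern is limited and protein aggregation or denaturation could also explain it.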